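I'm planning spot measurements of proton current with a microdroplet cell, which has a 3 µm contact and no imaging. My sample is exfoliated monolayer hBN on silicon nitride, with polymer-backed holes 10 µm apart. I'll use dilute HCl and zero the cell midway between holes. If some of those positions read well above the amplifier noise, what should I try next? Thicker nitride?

Your zero positions share a continuous, permeable cover with openings only micrometres away. Any tunnel under such a cover can bypass the barrier, however sound that barrier is.

In your sample, the tunnel would be a wrinkle running from beneath the droplet to a hole. Without imaging, it would simply look like a high zero, and you might replace good nitride to no effect.

Monolayer hBN can pass real proton current along hole-connected wrinkles, probably because water fills them. The limited evidence comes from much finer scanning probes, so for your cell this is a suspicion. Test it by recording atomic force height and adhesion maps of the coated sample, covering each landing site and all surrounding holes. Then land on connected ridges and on wholly flat patches. If wrinkles are responsible, the flat patches should fall to the noise and can serve as your zero. Investigate leakage where current persists without a connection.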